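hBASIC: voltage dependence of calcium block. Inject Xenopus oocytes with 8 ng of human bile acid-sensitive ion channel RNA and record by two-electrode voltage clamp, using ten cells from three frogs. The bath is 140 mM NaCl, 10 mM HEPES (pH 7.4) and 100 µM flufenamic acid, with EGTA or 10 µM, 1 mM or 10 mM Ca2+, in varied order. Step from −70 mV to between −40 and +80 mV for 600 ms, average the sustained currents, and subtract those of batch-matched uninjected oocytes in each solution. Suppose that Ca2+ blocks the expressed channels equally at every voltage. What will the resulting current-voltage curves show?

Your clamp records all membrane current, so the oocyte's own channels could shape the curves. Calcium-activated chloride channels could add outward current at positive voltages in high Ca2+, resembling relief of block. They respond to cytosolic calcium, however, so raising bath calcium matters only if enough enters. Flufenamic acid inhibits them, and your matched subtraction removes the shared remainder. A misleading distortion would require substantial extra calcium entry specifically in injected cells, and there is little reason to expect that through a channel that calcium is largely blocking.

At the other extreme, EGTA can open endogenous hemichannels, whose closure by calcium would mimic block even without hBASIC. Flufenamic acid suppresses these too, and uninjected oocytes in the same solution measure what is left. Imperfect subtraction should matter mainly where the expressed current is smallest, without changing the overall pattern.

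You should therefore see a family of curves that are scaled copies of one another, largest in EGTA and progressively shallower as Ca2+ rises, with the smallest currents at 10 mM. They should be roughly linear, or share whatever mild rectification the unblocked channel has, and cross zero at about the same reversal potential. That potential depends on internal sodium and may be only slightly positive in sodium-loaded oocytes. Inward and outward currents will shrink by the same fraction, with no selective flattening at negative voltages or recovery towards +80 mV. Dividing each curve by the EGTA curve will give a horizontal line, apart from unreliable ratios near reversal.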